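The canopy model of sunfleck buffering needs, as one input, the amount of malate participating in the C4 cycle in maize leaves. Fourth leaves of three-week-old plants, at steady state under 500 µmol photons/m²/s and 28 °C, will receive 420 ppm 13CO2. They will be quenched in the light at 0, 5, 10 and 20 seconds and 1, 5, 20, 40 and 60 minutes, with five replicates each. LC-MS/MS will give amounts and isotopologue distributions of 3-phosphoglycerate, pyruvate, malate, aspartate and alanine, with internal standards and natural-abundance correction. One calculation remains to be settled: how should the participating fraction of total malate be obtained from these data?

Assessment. Maize leaves hold much of their malate outside the C4 shuttle, largely in vacuoles, so the calculation must separate molecules by how quickly they turn over. Mean carbon enrichment is unsuitable for this. Label enters carbon 4 within seconds, but reaches the other three carbons more slowly, through exchange between 3-phosphoglycerate and phosphoenolpyruvate. The fraction of molecules carrying any label, one minus M0, avoids counting a newly carboxylated molecule as only one quarter active.

The simplest estimate would be that fraction at 60 minutes, but this assumes that labelled malate stays in the cycle. At an assimilation rate near 20 µmol/m²/s, roughly 70 mmol/m² passes through the shuttle in an hour, against a total malate content on the order of one or a few mmol/m². Diversion of just half a percent into vacuoles or other slow pools would therefore label a substantial share of the total. Those molecules would be scored as participating although unavailable during a brief sunfleck, though laboratories differ on how much this inflates the estimate. Constant total malate would not exclude this, since exchange needs no net accumulation.

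Early samples carry the opposite risk, because unlabelled CO2 released in the bundle sheath can leak back and dilute the incoming bicarbonate. Aspartate shares the oxaloacetate precursor and can indicate that dilution, provided its own unlabelled reserve is allowed for, while pyruvate, alanine and 3-phosphoglycerate constrain backbone labelling. Scrambling by fumarase matters little, since it moves label within a molecule without changing M0. The cycling pool should turn over in tens of seconds, which the schedule covers.

The participating fraction will therefore be the amplitude of the fast component in a fit of one minus M0 over the whole time course, corrected for precursor labelling and including a separate slow exchange term. Multiplication by total malate gives the model input. This is very likely sounder than the endpoint, and converges on it if exchange proves negligible. Because nothing is sampled between one and five minutes, the amplitude's uncertainty will be carried into the canopy model.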